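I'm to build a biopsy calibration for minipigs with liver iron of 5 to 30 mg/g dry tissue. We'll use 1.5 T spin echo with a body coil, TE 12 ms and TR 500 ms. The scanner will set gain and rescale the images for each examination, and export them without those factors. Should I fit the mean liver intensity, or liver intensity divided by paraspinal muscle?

A quotient carries the wobble of both its terms, so I need to know what I'd get in exchange. A reference is a net loss when it varies independently and has little common error to remove. That's why muscle can worsen a short-TR iron calibration on a scanner whose settings never change.

That constancy is missing here. Every examination will have its own unknown multiplier, so identical livers could have quite different intensities, and a raw-signal calibration wouldn't carry from one scan to the next. Muscle on the same slice gets the same multiplier, which division cancels.

I'll use the usual ratio. I'll place matching 10 × 10 mm regions in vessel-free liver and paraspinal muscle on a central slice, divide their means, and fit ln(biopsy iron) = a + b × ratio.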